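Whenever several contributions enter one measurement, naming it after a single contributor makes that contributor seem too large. The smaller its real share, the worse the exaggeration.

Surface chemistry supplies an example. Total sulfur is used to estimate how much thiol, a sulfur compound, has been coupled to a thin polymer layer on gold. Excess thiol also binds the underlying metal, so a damaged layer can outscore an intact one.

Microscopy supplies another. A DNase I stain intended for free actin subunits attaches to mitochondria and filament ends as well, probably distorting comparisons across a cell. Washing soluble actin out of sister cells gives an estimate of the unwanted remainder.

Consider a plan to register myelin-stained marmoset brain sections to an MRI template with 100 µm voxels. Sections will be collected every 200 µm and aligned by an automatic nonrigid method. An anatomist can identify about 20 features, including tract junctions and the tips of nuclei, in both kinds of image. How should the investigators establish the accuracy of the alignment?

The distance between her paired marks after alignment, called target registration error (TRE), is their counterpart of total sulfur or total staining. It contains the wanted misregistration together with her misjudgements, and could lead them to reject a sound method. With mouse sections, expert error can be severalfold the larger. Whether it dominates in marmoset must be checked, and repeat marking tests only her consistency.

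They should reslice the template at a realistic angle every 200 µm, alter its contrast, and apply saved rotations, shifts and warps. She marks the unregistered stack blind, and the algorithm registers it with unchanged settings. Comparison with the true mapping should reveal each one's error, though optimistically for the algorithm. Unlike amounts of sulfur, these distances do not simply add, and simulation differs from tissue, so her error should not be subtracted from real TRE. The report should list annotator, algorithm and combined errors, with real TRE beside them identified as combined.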